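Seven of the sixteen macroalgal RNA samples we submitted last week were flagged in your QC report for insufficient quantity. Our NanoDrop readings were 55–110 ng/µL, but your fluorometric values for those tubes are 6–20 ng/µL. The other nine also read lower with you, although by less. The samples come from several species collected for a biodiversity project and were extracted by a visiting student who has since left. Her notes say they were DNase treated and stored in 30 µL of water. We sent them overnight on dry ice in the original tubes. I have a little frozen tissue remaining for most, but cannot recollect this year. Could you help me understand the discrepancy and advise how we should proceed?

The NanoDrop most likely overestimated your RNA. It also detects algal polyphenols, residual phenol and nucleotides left by DNase digestion, so trust the RNA-specific fluorometric values. Degradation during overnight dry ice shipment is unlikely.

The seven tubes should hold roughly 180 to 600 ng each, less whatever was used for measurements, which is often enough for sequencing. Please send the species list, extraction method if recorded, and any NanoDrop spectra, as a 260/230 ratio below about 1.8 suggests carryover.

I would have us check integrity and remaining volume, then use one lower-input library protocol for all sixteen. Intact samples can proceed, ideally after a trial library from one of the weakest. Clean up only those showing contamination, since cleanup loses RNA.

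Keep your tissue at −80°C to re-extract any failures. Use CTAB with PVP for browns, whose phenolics and alginate hamper columns. For agar-producing reds such as Gelidium or Gracilaria, start with guanidine lysis and a silica column, which tends to lose less RNA. Species vary, so practise on related, replaceable material first, comparing both methods for other reds and greens.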